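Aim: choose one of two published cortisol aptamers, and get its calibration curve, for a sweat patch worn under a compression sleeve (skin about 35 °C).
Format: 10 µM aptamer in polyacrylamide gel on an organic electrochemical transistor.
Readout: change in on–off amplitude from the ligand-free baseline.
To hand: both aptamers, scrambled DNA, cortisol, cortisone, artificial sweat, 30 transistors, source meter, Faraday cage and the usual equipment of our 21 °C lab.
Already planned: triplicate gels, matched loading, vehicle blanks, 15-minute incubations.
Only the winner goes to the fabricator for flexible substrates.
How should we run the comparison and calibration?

The patch will work at about 35 °C, while an unheated bench comparison will run at 21 °C, and only one aptamer survives the choice.

Suppose one candidate gives a clearly larger, smoothly graded change in amplitude. Unequal loading or one unusual gel could produce that, but matched loading and triplicates make both unlikely. Solvent effects and drift over 15 minutes would appear in the vehicle blanks. A direct effect of steroid on the gel or channel would appear with scrambled DNA, and poor discrimination would appear with cortisone. The materials to hand cover all of these.

The same convincing win could also arise because that aptamer happens to fold favourably at room temperature. Short DNA structures are often only marginally stable, and a rise of 14 degrees can change both affinity and the size of the structural switch, by different amounts for different sequences. Conversely, a weak response at 21 °C could come from an aptamer that is too tightly folded to switch there but works well on skin. Every planned control would look normal in either case. A reversal of rank is only a risk, but the calibration is likely to shift regardless, since diffusion and transistor behaviour also depend on temperature. Subtracting a baseline cannot correct a changed binding curve, and warming only the winner later would not reveal that the better candidate had been discarded.

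The comparison and calibration should therefore both be run in artificial sweat at 35 °C, using a heated block inside the Faraday cage, with the temperature read at the gel. Gels and solutions should equilibrate before the baseline is taken, and stay covered so that evaporation does not mimic a dose response. Triplicates of both aptamers and scrambled DNA, on separate devices for cortisol and cortisone, use 18 of the 30 transistors and leave enough for blanks. The aptamer that best resolves sweat-range cortisol from blanks and cortisone under these conditions goes to the fabricator, along with its 35 °C curve.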